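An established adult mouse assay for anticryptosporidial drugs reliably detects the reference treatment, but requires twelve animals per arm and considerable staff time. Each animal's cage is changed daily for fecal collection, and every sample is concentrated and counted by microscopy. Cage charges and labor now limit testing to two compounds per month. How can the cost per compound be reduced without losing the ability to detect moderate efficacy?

Cut the sampling first. Use existing data to choose two or three days around peak shedding, and collect fresh pellets by briefly placing each mouse in a clean cup. This eliminates daily cage changes. Replace concentration and microscopy with plate-based qPCR on weighed feces, or with fecal luminescence if a NanoLuc parasite is available.

Then test three or four compounds against one shared vehicle group, with a small reference arm. Adjusting log shedding for pretreatment levels may permit fewer animals, but keep twelve until resampling historical data shows adequate power for a moderate effect. Housing in fours saves more and may strengthen shedding in immunosuppressed mice. Cagemates aren't independent, so randomize several whole cages to each arm, account for cage in the analysis, and recheck power using grouped controls.

Validate once against the old method using a partially effective reference dose, since a full dose cannot demonstrate sensitivity to moderate efficacy.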